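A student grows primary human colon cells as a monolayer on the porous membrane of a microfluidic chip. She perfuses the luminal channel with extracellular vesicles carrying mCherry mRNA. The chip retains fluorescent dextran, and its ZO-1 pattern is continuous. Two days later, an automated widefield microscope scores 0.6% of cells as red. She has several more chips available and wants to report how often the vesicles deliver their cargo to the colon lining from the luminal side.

**Question 1. Does her measurement establish delivery to polarized cells?**

It does not. Unpolarized cells can rest on the lining without disturbing its barrier or junctions. They contact the vesicles first and may display receptors that polarized cells keep on their basolateral surface. A widefield image superimposes both populations, and at a frequency below 1%, the cells on top could account for every positive. Focusing on the highest layer would favor them further.

**Question 2. How should she obtain the percentage?**

She should fix the cells on their membrane and label nuclei, ZO-1 and E-cadherin, using a spacer if she removes the membrane for mounting. At positions chosen beforehand, she collects confocal slices no more than 1 µm apart, from the membrane to beyond the tallest cell. She maps the lining with mCherry switched off, then examines each red cell in XZ and YZ.

An integrated cell has its nucleus among its neighbors' and joins their junctional belt. An overlying cell sits above the belt with lining cells underneath. Unclear cells and those at edges or gaps go on a separate list.

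She reports 100 × integrated positives / all integrated cells, gives the overlying count alongside, and repeats the calculation with unclear cells included. Roughly 100 integrated positives provide ±20% relative precision. If she finds none among N integrated cells, the approximate 95% upper limit is 300/N percent. Comparison with the all-cell percentage shows how much position mattered, while dosing unpolarized cultures tests whether the vesicles work at all.

**Question 3. May she dismiss red cells lying above the lining?**

She cannot yet, because epithelia can expel cells that received cargo while integrated. She should compare overlying cell numbers in dosed and undosed chips, fix some chips sooner, and search the luminal outflow for red cells. Signal that appears within the lining first and above it later suggests real entry followed by extrusion.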